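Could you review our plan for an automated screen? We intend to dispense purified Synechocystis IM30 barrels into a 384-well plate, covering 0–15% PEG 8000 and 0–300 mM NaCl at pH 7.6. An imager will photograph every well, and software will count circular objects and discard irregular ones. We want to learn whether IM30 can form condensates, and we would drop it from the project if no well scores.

Please add disassembled protein before you let that plate decide. In 10% PEG and 100 mM NaCl, IM30 supplied as barrels forms irregular aggregates, which your software would discard. Disassembled IM30 forms spherical droplets there.

Build reference wells containing 32 µM protein, 20 mM HEPES at pH 7.6, 100 mM NaCl, 10% (w/v) PEG 8000 and 3 M urea. For a 40 µL well, combine 20 µL of 64 µM protein in 4 M urea with 20 µL of 20% PEG, 200 mM NaCl and 2 M urea, both in that buffer. The second solution needs its urea, or the well will fall to 2 M. Include control wells with protein in buffer alone, in urea alone, and in PEG and salt alone.

At fifteen minutes, verify the software's calls by differential interference contrast microscopy. Turbidity cannot do this, because both products scatter light.

Then run your full grid on the assembly-defective mutant IM30* without urea. Expect it to need crowder and at least 10–25 mM NaCl. Base the project decision on that map and the urea wells.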